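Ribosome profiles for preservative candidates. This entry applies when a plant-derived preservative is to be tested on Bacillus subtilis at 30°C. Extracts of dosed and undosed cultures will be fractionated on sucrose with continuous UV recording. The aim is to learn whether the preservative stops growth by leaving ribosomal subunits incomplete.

1. Include solvent and a cell-wall antibiotic at a matched MIC multiple, sampling early and after one untreated doubling. Unrelated drugs can add peaks, as vancomycin does near 40S, where precursors run.

2. Check new particles for immature rRNA, missing proteins and maturation after washout, because location cannot identify them.

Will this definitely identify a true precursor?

No. Vancomycin's particle is known only from one cold E. coli condition, and these assays aren't proven to distinguish it. Your control checks whether Bacillus produces something similar.

3. If both drugs give the peak, withhold any claim of specificity at that time.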